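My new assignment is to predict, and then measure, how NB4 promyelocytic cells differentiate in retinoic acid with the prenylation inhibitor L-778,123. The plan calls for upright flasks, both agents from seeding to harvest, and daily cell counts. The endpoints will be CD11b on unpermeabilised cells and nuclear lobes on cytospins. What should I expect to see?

Both endpoints lie several steps downstream of the gene program, and the drug touches many proteins. Anything that hampers those intervening steps will register as less of the program. I'm reminded of Raman measurements on liquid crystals, where the voltage that rotates the molecules also spoils the focus, and an optical change gets credited to rotation.

My equivalent of the optics is the machinery that exports CD11b and shapes nuclei. In HL60 cells, constant L-778,123 suppresses surface CD11b, probably by impeding export, and lobulation too, yet differentiation goes on. So I suspect that NB4 will look falsely blocked on both counts, though evidence from one other line can't establish that.

I'll let ITGAM, ITGB2 and JAML transcripts settle it, comparing the combination with untreated, inhibitor-only and retinoic acid controls. I'll also wash parallel cultures after 24 hours, resupplying retinoic acid to both induced arms if vehicle cells need it. If the block is only apparent, transcripts should rise under the drug, and washed cells should acquire surface markers and respiratory burst, even if their nuclei stay round as HL60 nuclei do.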